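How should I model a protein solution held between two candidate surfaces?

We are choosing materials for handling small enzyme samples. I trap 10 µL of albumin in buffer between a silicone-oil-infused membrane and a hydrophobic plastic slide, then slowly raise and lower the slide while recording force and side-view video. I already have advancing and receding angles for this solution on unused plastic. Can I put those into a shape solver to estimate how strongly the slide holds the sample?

Measure the slide's angle throughout the cycle and use that in your solver. Oil from the membrane can coat the sample and reach the plastic. A plain surface may be only partly wetted by oil, which then gathers into a ridge that pins the contact line. Unused plastic would give too narrow an angle range, and treating the slide as lubricated would too.

Extract radius and angle separately at both ends. With pinning, expect the membrane end to slide at an almost constant angle while the slide's radius hardly changes. The slide's angle will trace a sloping loop against height, without plateaus, and may span about double its oil-free range.

The evidence comes from glycerol–water on silanized glass, and the ridge is inferred, so check your own materials. Dye the oil to confirm that it arrives. Then inflate and deflate a sessile drop on the plastic before and after oil reaches it. Match the drop ages, because albumin adsorption can also cause pinning. Extra widening with oil supports the ridge explanation.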